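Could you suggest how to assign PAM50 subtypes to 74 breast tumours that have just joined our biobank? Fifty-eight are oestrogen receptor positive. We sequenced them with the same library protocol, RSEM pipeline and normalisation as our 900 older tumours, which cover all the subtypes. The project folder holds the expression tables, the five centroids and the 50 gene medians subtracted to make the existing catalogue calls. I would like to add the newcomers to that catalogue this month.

Those 50 saved medians come from data processed exactly like yours, so you already have your reference and can classify in the ordinary way.

PAM50 calls wander between runs when each run estimates its medians from a fresh random subset. Many tumours resemble two centroids almost equally, so roughly one call in twenty can change even with large subsets. The remedy then is to make preliminary calls and recentre on the equally weighted average of the subtype means. You will draw no subset, so that variation cannot arise. Rebuilding the reference would also put the newcomers on a different footing from the catalogue.

Here is the plan.

1. Extract the 50 genes, and match their identifiers and order to the medians and centroids.
2. Apply the catalogue's log2 transformation, including the same offset for zeros.
3. For each gene, subtract the saved median from each tumour's value.
4. Calculate the Spearman correlation between every centred tumour and each of the five centroids.
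5. Assign the subtype with the highest correlation. Record the runner-up too, and flag close results.
6. Put several older tumours through your script to confirm that it returns their catalogue labels.
7. Store the new calls with the reference file and pipeline version.

The high share of receptor-positive tumours among your 74 needs no adjustment, because they contribute nothing to the reference. Each would receive the same call if it had arrived alone.

A flagged tumour is still ambiguous, however faithfully its label repeats, so keep the correlations available to catalogue users. Revisit the reference if the biobank ever changes its processing, for example to FPKM values, since saved medians transfer poorly between quantification methods. For this delivery, the existing file is the right one.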